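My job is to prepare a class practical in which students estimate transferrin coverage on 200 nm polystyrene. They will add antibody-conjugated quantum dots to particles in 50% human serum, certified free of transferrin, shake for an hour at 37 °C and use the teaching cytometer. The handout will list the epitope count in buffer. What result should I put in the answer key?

The obvious worry is free transferrin soaking up the antibody, but this serum has none.

What remains is that we're counting by attachment, in a liquid crowded with other things. A site with something lying over it scores the same as a missing one. I remember that mouse TMC1 reacts weakly with a cell-surface label even when it is on the surface, probably because the groups to be labelled sit against the membrane or are otherwise engaged. Here the sites are transferrin epitopes, and the likely obstacle is a loose shell of serum proteins. The students will count too few and decide that the coating has fallen off.

The key should predict roughly 5–20% of the buffer fluorescence, and 5–10% of the calibrated count, with the epitopes still on the particles. I'll check beforehand that a twentieth of our buffer signal is visible above background. Everyone will work near 10¹¹ particles/mL, purposely illuminating many at once, because single particles would sink into the noise.

Each group will also run a buffer sample and two controls. One goes through serum, washing and labelling in buffer, to test for protein loss. The other goes through labelling in buffer, washing and reading in serum, to test for quenching. If both match the buffer sample, the answer to credit is hindered binding.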